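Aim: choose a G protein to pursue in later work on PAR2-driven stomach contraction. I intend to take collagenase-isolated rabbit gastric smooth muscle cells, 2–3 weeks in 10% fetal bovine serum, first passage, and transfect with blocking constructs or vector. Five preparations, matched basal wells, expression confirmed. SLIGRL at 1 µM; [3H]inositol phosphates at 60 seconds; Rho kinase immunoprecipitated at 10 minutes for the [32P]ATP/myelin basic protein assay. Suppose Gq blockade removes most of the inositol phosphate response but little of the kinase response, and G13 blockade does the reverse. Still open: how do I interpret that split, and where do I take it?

Read the split as two largely parallel pathways from PAR2, with Gq driving phosphoinositide hydrolysis and G13 driving Rho kinase. Pursue G13 if the interest is sustained contraction, and keep Gq as the comparison for the initial phase.

Gq activates phospholipase C-β, producing IP3, calcium release and myosin light chain kinase activity. G13 activates RhoA through its exchange factors, and Rho kinase then maintains force by inhibiting myosin phosphatase. Each construct spares the other response, which argues against toxicity or general suppression of signalling. Survival of the kinase response under Gq blockade also shows that it is not mainly downstream of phospholipase C.

Could the weeks in serum have created this pattern? Cultured smooth muscle loses contractile proteins and can change its receptor numbers, which may alter response size. To mislead the choice, however, culture would have to switch which G protein serves each effector. That is unlikely in first-passage cells that retain both responses and show the conventional couplings. Vector and blocked cells also share the same culture history, so the assignment stands.

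Next, measure SLIGRL-induced contraction in freshly dispersed cells or strips, over the first minute and at about 10 minutes. Compare Gq inhibition by YM-254890 with Rho kinase inhibition by Y-27632, and test G13 directly with a blocking antibody in permeabilised cells. Expect Gq blockade mainly to blunt the early peak, and G13 or Rho kinase blockade the sustained phase.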